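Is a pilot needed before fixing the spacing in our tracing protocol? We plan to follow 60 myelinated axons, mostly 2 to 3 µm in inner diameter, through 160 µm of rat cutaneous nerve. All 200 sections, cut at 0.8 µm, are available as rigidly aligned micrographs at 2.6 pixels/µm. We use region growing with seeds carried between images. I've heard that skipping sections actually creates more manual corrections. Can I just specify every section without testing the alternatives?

Yes. With that tissue, resolution, alignment and kind of tracker, using every section gives the fewest stops. Skipping leaves fewer steps, but the chance of failing at each one grows by more than enough to cancel the gain. Over the same length, you would make around a third more corrections with alternate sections and close to half again as many with every third. Axons narrower than roughly 4 µm inside, as most of yours are, take the worst of it.

A 1.6 µm spacing can pay when acquiring images is the main expense, but you already have yours. A pilot would earn its keep for mostly large axons, or ahead of costly imaging with a different nerve or setup.

Do allow for the corrections that remain. At about one per axon per twenty images, you should budget 60 × 200 / 20, or some 600. Include a visual check for traces that switch axons or settle in pale gaps between sheaths, since these can pass silently. Write every 0.8 µm section into the protocol and start tracing.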